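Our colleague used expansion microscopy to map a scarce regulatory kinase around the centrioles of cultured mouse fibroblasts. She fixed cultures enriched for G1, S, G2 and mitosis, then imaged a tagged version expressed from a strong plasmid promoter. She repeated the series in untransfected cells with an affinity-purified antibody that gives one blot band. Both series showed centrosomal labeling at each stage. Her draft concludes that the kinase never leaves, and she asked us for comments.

The draft should report both observations and leave native residence unresolved. Expansion improves resolution, but it cannot reveal whether a label is there for the right reason. Abundant fusion may occupy sites that the native kinase visits briefly, while the antibody may bind a permanent protein of similar mass. Two different artifacts would then yield matching series.

We recommend inserting mNeonGreen at the endogenous locus, with no extra promoter, and verifying the insertion by genomic PCR. She should confirm normal growth and mitotic duration, then film living cells with red tubulin under low illumination, from interphase through cytokinesis. Scoring appearance and disappearance in each cell against mitotic entry and anaphase will show which stages merit expansion. If fluorescence is too faint, she should use a linked tandem tag and leave expression alone.

A healthy knock-in should take precedence if the results conflict, although dark stages warrant only "not detectable," because tags can affect targeting and small pools can escape detection. We have no proof of cross-reaction, which she could test by staining depleted cells.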